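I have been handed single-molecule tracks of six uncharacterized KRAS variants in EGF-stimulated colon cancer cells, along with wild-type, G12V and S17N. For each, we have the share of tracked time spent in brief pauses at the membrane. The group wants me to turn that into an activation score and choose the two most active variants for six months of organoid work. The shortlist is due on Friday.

A quick ranking could send an inactive variant into the organoids. KRAS pauses when it binds any slow partner, including its activator. After EGF, SOS1 can be trapped about twice as much as the effector BRAF. That is probably why S17N, which clings to SOS1, can outscore oncogenic mutants, and any of my six might do likewise.

So my baseline will be serum-starved wild-type. I will ask for SOS1 and BRAF tracks at matched times after EGF, then estimate trapping as Σ pᵢfᵢ, multiplying the share of time in each free or bound state by that state's trapped fraction. Quite different mixtures can give the same total, so I also need a GTP pull-down for each candidate.

High trapping with high loading earns a place on the shortlist. High trapping with low loading calls for two-color imaging with SOS1, compared against an inert membrane protein. Colocalization would suggest unproductive upstream binding.

Findings on this differ between labs, so I will first check where S17N falls in our own tracks.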